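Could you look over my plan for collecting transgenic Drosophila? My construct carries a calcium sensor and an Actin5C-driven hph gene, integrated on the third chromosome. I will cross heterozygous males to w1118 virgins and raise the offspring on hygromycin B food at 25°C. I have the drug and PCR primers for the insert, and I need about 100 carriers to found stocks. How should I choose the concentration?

An ordinary dose series at 25°C is all you need. Hygromycin selection can require heat shock when hph is driven by Hsp70, because that promoter's basal activity may leave carriers unprotected. Your gene is driven by Actin5C, which is constitutive, so heating should bring no benefit.

1. Prepare vials containing 8 mL of food, dry them overnight and poke about 20 holes in each.
2. Add 160 µL of aqueous drug at 50 times each final concentration, or water for the vehicle control. Allow 48 hours for it to soak in.
3. At each dose, set up four vials of your cross and four of w1118 alone, with three pairs per vial.
4. Remove the parents after a week and count adults through day 21.
5. Divide the yield on drug by the yield of the same cross on vehicle.

Take the lowest dose that kills all w1118 offspring while your cross retains about half its yield. Confirm by PCR that the survivors carry the insert, then scale up at that dose.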